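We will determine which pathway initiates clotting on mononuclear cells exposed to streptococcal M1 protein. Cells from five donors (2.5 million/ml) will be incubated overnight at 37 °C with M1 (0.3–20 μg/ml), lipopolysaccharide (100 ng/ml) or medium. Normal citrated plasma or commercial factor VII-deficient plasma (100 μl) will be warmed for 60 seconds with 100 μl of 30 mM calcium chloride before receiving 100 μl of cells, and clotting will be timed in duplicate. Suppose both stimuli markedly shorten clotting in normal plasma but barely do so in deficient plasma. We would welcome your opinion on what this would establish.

Let's follow a monocyte through the experiment. It meets M1 or LPS, begins making tissue factor within an hour or two, and displays it over the following hours. By morning, expression may have passed its peak, but useful activity normally remains. Some cells will stick to the vessel, and some will die and expose phosphatidylserine. Could that membrane alone explain faster clotting? It would have to supply most of the effect, yet phospholipid also supports the intrinsic pathway, so we would expect substantial shortening without factor VII. We see very little. Membrane changes may amplify the response, but they cannot readily explain its factor VII dependence.

Now we transfer our cell into plasma that has had calcium for 60 seconds. Contact activation may have begun, but unactivated plasma generally takes several minutes to clot, and every sample gets the same head start. The final added calcium is 10 mM before citrate binding, which is suitable. Our cell's tissue factor binds any available factor VII or VIIa and starts activating factors X and IX, long before the cell could change its expression programme.

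Could the deficient plasma be missing something else? To mislead us, it would need a defect severe enough to mask a strong procoagulant stimulus, such as a major loss of factor V or X. Commercial single-factor-deficient plasma is made to retain adequate levels of the other factors, so this is unlikely. Its certificate or a normal aPTT would be reassuring, and factor VII add-back would settle it directly.

We would therefore conclude that the procoagulant activity induced by the M1 preparation, like that induced by LPS, is predominantly factor VII-dependent and initiated through the tissue factor pathway. A blocking anti-tissue factor antibody would confirm the initiator directly. The experiment would not distinguish new synthesis from activation of existing tissue factor, or show that the two stimuli share a receptor.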